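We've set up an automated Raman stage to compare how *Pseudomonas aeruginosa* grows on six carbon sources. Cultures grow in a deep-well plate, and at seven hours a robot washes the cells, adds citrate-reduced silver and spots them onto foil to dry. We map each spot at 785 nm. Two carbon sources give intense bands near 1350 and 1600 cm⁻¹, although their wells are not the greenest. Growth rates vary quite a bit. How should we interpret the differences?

A dried spot of washed cells appears to report what those cells contained at harvest, including metabolites they normally secrete. Your bands could therefore be pyocyanin, which may dominate in late exponential phase and fade from the spectrum while the broth stays coloured. Calling this a carbon-source effect on purines could mistake both the molecule and the cause, since seven hours catches your cultures at different stages.

Start every well at the same optical density and record a growth curve for each medium. Have the robot sample early exponential, late exponential and stationary phase in each, adjusting every harvest to OD 0.3. Confirm by plating, because normalisation cannot repair density effects. Keep drying time constant and average across each ring.

Add spots for pyocyanin and nucleobase standards, blank colloid, sterile media, filtered final washes and supernatants from undried cell-colloid mixtures. A full pyocyanin match found only with dried cells supports release.

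Then compare carbon sources at matching phases. Published support is thin, so establish the timing in each medium with triplicates on three days.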